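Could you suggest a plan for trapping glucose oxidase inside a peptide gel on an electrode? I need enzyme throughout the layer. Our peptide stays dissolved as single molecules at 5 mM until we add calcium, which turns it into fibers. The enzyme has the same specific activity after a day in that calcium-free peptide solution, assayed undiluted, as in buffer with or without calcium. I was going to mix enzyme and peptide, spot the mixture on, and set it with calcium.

Go ahead and form the gel around the enzyme. Assembling and cleaning a scaffold beforehand matters when unassembled peptide inhibits the enzyme, but yours stays fully active after a day in that very peptide at working concentration. You also want entrapment, which your approach provides.

Mix the enzyme with 5 mM peptide, spot it onto the electrode, and add calcium. Once the gel has set, rinse it and assay both gel and rinse against an equal amount of free enzyme to see how much activity is retained and how much escapes.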